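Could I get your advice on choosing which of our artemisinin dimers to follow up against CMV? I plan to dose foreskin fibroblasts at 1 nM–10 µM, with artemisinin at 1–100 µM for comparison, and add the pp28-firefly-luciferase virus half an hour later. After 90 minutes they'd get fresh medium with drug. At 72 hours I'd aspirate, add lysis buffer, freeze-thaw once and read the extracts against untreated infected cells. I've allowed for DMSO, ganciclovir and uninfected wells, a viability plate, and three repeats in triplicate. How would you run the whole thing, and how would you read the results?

Your ranking depends on light tracking viral gene expression, so I first considered whether dimer carried into the extract could inhibit luciferase itself. Aspiration, lysis and substrate addition should dilute leftover medium roughly a hundredfold, leaving about 1 nM from a 100 nM well. Lipophilic dimers may accumulate in cells, but they would still need to be potent enzyme inhibitors, and they lack the flat aromatic core typical of those. This is unlikely to affect your choice.

Toxicity could also lower the signal, but it would have to occur near the antiviral EC50. Your viability plate will reveal that, provided it matches the assay's cell density and exposure.

I would run it as planned. Use evenly confluent, low-passage fibroblasts, an MOI of roughly 0.5–1, half-log dilutions and constant DMSO, ideally 0.1–0.2%. Include drug in the inoculum, rinse with PBS before lysis, and keep readings within the luminometer's linear range. Subtract uninfected background, normalise to infected DMSO wells, and fit a four-parameter curve for each repeat, expecting a ganciclovir EC50 in the low micromolar range. Read a dose-dependent fall with preserved viability as antiviral activity, and choose dimers with low EC50s, near-complete suppression and high CC50/EC50 ratios, treating twofold differences as ties. Because pp28 reports late gene expression, take the best two or three into a plaque or virus-yield assay to measure their effect on infectious progeny.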